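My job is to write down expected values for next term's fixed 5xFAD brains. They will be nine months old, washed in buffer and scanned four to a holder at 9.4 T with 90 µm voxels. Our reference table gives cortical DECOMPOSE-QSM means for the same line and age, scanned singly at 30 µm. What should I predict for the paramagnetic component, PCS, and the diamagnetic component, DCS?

Copying the table would mean carrying fitted numbers from one spatial scale to another. An ordinary average survives regrouping into bigger bins. A quantity fitted after the binning need not, because the fit never sees the detail that was lost.

Here that detail consists of mainly diamagnetic plaques, most of them smaller than one new voxel. Their dilution, with poorer sampling of their fields, probably explains why |DCS| drops. I couldn't have deduced the other half, which is that mean PCS goes up in this tissue. Read against the table, a perfectly ordinary batch would appear to have extra iron and less amyloid.

I'll therefore predict higher PCS, lower |DCS| and a smaller diamagnetic fraction, |DCS|/(|DCS|+PCS). There's no general conversion factor, so the numbers must come from our own reference scans. I'll crop their k-space to 45, 60 and 90 µm, preserving the field of view and physical kernel sizes, and rerun everything from unwrapping to decomposition. The 90 µm cortical means, with vessels masked out, will be the expected values for the new batch.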